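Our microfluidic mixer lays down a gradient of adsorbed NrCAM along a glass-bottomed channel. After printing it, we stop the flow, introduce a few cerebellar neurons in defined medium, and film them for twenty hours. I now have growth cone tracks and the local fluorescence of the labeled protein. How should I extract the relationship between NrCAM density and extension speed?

Those tracks may understate the relationship, because neurons apparently shed proteins that let them grow anywhere on glass. Findings on this are inconsistent, so film an uncoated channel to check yours. Then replace the gradient with floors carrying hexagonal gold nanodot patterns at pitches from 30 to 140 nm. Graft polyethylene glycol between the dots, add thiol-nitrilotriacetic acid and nickel, and orient NrCAM through a membrane-proximal His tag. Plot speed against 1.155 × 10⁶/d², the molecules per µm² at pitch d nanometers with one per dot. A polymer-only channel should stay clear for all twenty hours.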